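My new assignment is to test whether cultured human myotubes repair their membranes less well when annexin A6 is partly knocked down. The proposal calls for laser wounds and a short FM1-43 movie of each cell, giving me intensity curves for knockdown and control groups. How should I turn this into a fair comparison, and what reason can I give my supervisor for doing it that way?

Above all, I must return to every wounded cell after an hour and record whether it is still there, counting an empty position as an outcome. That means mapping cells on gridded glass, with unwounded neighbors, in both knockdown and scrambled cultures.

My reason is that around half the curves can be expected to drift upward or level off too high to call. Meanwhile, about two in three wounded knockdown cells detach, compared with one in ten controls. Clear dye failures alone could undersell that difference. The pattern holds for one immortalized line and one shRNA, and results are mixed across labs, so I need to see whether ours behave this way.

Why it happens is less certain. Uneven residual protein or uneven wounds might produce the unclear curves. Cells might vanish because repair failed, but poor adhesion or off-target effects could also be responsible. I will therefore stain for viability, see whether unrepaired curves predict loss, and confirm specificity with a rescue.

If untouched cells lift off or dead ones stay put, I will not rely on attachment. If the curves are ambiguous and the added loss depends on injury, I will present loss and viability with the repaired, unrepaired and undetermined counts.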